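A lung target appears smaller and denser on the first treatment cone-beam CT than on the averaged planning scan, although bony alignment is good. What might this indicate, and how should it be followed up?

Most likely the CBCT shows less motion than the planning scan, so the tumour is less smeared. Either breathing was shallower, or a fast scan lost part of the path. With large, exhale-weighted motion, a roughly six-second scan can show little beyond the exhale position even over a full breath, because other positions appear in too few projections. Response is implausible before treatment.

Check the scan duration, breathing traces and any compression setting, then compare the target with individual 4DCT phases. Resembling end exhale fits either cause. Suspect the fast scan if peak-to-peak travel on 4DCT exceeds tumour diameter, though that threshold is uncertain in patients.

Before treating, confirm that the full excursion is covered using 4D CBCT, fluoroscopy or a scan of at least 60 seconds, rather than another fast scan. Good bony alignment does not exclude a baseline shift, and matching to a single-phase snapshot can introduce one.

If motion stays within the ITV, treat with a soft tissue match on the slow or 4D scan and monitor without shrinking margins. Otherwise, or if the difference persists unexplained, repeat the 4DCT and consider replanning.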